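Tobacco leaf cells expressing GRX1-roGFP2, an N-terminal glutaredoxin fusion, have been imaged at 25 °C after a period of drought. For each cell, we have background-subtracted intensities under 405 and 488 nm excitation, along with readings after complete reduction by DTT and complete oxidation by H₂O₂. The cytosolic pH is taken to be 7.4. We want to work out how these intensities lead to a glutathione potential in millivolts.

Fluorescence reports only what fraction of a sensor is oxidized, and the potential that produces that fraction depends on the disulfide stability of that particular protein.

Call the fraction x. Each channel sums light from reduced and oxidized molecules. Let Rred and Rox be the 405/488 ratios of the two pure states, and let k be the oxidized intensity divided by the reduced intensity at 488 nm. The observed ratio is then:

R = [(1 − x)Rred + xkRox]/[(1 − x) + xk]

Rearranging gives:

x = (R − Rred)/[k(Rox − R) + (R − Rred)]

At equilibrium, the sensor and glutathione share one potential. For a reaction involving two electrons and two protons at 25 °C:

E = E°′ + 12.85 ln[x/(1 − x)] − 59.16 × (pH − 7)

Any error in E°′ thus passes unchanged into E, although it cancels between readings from one construct.

Now, E°′ reflects the free energy difference between the oxidized and reduced protein. Glutaredoxin's catalytic action cannot change this difference, which tempts us to reuse the −280 mV of free roGFP2. But a covalently attached domain belongs to both states and need not affect them equally. Favoring the disulfide by just 2 kJ/mol lowers E°′ by about 10 mV. The appropriate midpoint for GRX1-roGFP2 is about −290 mV.

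A cell with x = 0.40 would therefore lie at −290 − 5.2 − 23.7, or about −319 mV. The borrowed constant would give −309 mV.

The shift is thinly documented and its structural cause is unsettled. To test it, reverse the calculation. Equilibrate free and fused proteins for 2–3 hours in the same degassed pH 7.0 buffers, setting E = −323 + 12.85 ln([oxidized DTT]/[reduced DTT]). Determine x with in vitro endpoints and k, and fit each E°′.

Finally, the logarithm magnifies noise outside roughly x = 0.1–0.9, so confirm such cells with an overlapping sensor and its own midpoint. Always give E together with the midpoint and pH used.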